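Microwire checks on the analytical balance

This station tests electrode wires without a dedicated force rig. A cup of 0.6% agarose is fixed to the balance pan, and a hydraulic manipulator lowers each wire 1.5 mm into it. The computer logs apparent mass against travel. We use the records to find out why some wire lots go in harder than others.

1. Convert readings at 9.81 mN per gram and fit each post-puncture slope. Assign no cause yet, because the balance sums all resistance.
2. Video the tip with DiI marking the cracks. This matters most, since blunt wires can create cones and compact the gel, giving slopes dozens of times those of straight cracks.
3. Keep logging while raising the wire. Strongly negative readings suggest friction or adhesion, which can inflate insertion force several times over.
4. Repeat both checks for each lot, because other labs' outcomes vary and the pattern may not hold here.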